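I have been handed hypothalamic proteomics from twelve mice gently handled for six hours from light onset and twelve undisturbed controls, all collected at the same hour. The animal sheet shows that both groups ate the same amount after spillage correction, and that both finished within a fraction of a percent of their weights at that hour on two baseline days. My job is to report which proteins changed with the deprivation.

My first thought is whether these groups differ in energy balance as well as sleep. That happens when mice kept awake lose weight, sometimes about 5% with chow available, or when they eat extra, sometimes more than double. Labs see different things, so anyone analyzing such samples has to check that cohort's records.

With weight loss, pair-feeding would not have been enough, and I would have requested fasted sleepers or a supplemented deprived group. With extra eating, I would have wanted matched intake or food withheld from both groups, plus weights to catch any remaining deficit.

The sheet settles both questions. Intake was equal, and each group held its time-matched weight. There is no loss for a fast to imitate and no surplus eating to match, so the two existing groups will do.

I will inspect sample quality, normalize the intensities, compare deprived with undisturbed mice for each protein, and control the false discovery rate. I will report the hits as responses to deprivation by gentle handling, with the usual note that handling also causes stress.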